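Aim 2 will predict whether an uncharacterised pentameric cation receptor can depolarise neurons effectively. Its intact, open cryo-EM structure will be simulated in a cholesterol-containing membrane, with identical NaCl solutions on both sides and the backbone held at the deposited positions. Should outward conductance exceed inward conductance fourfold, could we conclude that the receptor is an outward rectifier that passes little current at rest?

Reviewer's comment. Unequal ion concentrations can bend a current–voltage curve, but your solutions are symmetrical.

My concern is that a property of a flexible object is being inferred from a single enforced pose. Gaps that would ordinarily loosen become permanent obstacles, and their resistance gets credited to the object itself.

For this receptor, the gaps are the lateral portals of the extracellular domain. If they are compressed, external cations cannot replenish the vestibule fast enough. That alone can generate the asymmetry you describe, leading you to dismiss an effective excitatory receptor, with no recordings to correct you.

You could not draw the conclusion until you had excluded false rectification from frozen portals, which an open pore does not rule out. Please budget for roughly four 1 µs trajectories with the backbone free, the field off and the agonist lightly restrained. Once portal dimensions stop drifting, nominate at least two frames with open, hydrated pores. Use these as the restraint targets, at 5 kcal/mol/Å², and compare their outward-to-inward ratios with the deposited model's. Because relaxation may remove only part of the artifact, test any remaining rectification by patch clamp.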